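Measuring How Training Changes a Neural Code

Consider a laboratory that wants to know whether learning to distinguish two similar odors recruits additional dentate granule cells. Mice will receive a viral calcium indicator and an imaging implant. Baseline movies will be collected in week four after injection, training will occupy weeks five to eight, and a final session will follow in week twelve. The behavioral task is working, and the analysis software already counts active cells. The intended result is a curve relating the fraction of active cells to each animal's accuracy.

Such a curve is meaningful only if the indicator leaves excitability alone. The natural choice for sparsely firing neurons is a sensitive, slow sensor such as GCaMP6s or jGCaMP8s. Strongly expressed in granule cells, however, these can provoke generalized seizures, usually around weeks six to eight. Rising excitability would then coincide with training and could be mistaken for recruitment. Normal baseline and final sessions give no assurance, since the seizures tend to appear and fade between them.

The decisive choices are therefore made before surgery.

1. Use GCaMP6f by default. It misses more small transients but is much less likely to make the animal epileptic.
2. Run a dilution pilot lasting all twelve weeks, and adopt the lowest dose with usable signals. Include the implant, as onset may be as early as weeks two to four with implanted fibers. Never omit this step with a slow sensor.
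3. Treat no promoter as a guarantee. Both CaMKII and synapsin vectors can cause trouble.
4. Obtain 24–48 hours of EEG, EMG and video weekly from pilot mice and GFP controls. Calculate power at 19–23 Hz in 5-second windows advanced by 2 seconds, mark excursions above 2–3 standard deviations, and inspect them visually.
5. Search the population fluorescence for huge events with a gradual build-up, steep rise, long plateau and decline. This supplements EEG, because brief movies easily miss seizures.
6. State which animals were affected and analyze them separately. Plot the recruitment curve alongside data from untrained mice given the same injection and imaged at the same intervals after it.

Only an increase beyond that of the untrained mice supports an effect of training. These precautions rest on limited evidence, and the effects on learning itself are unknown. Some transgenic GCaMP6f lines also show epileptiform activity, so monitoring remains worthwhile with the faster sensor.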